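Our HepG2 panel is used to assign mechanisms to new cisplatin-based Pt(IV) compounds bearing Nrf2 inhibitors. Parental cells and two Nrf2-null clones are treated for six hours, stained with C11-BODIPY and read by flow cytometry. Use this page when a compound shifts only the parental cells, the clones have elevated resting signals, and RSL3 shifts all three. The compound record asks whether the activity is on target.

This pattern can arise because the clones lack the target or because they free less drug. Nrf2 supports the cell's reducing capacity, and Pt(IV) releases its payloads only when reduced. Resting signals and RSL3 cannot separate these causes.

1. Repeat with vehicle, compound, cisplatin, inhibitor, and both free agents together at equal molar doses. A clone that responds to cisplatin, which is already Pt(II), may be failing to import or activate the compound.
2. Collect all three lines at 2, 6 and 24 hours, so that slow release is visible.
3. Run the decisive assay by ICP-MS. Total cellular platinum gives uptake, and DNA-bound platinum divided by that total gives a release index. The total alone also counts unreduced compound.
4. Enter "supports Nrf2 dependence" only if both measures match across lines. Enter "impaired activation" if uptake matches but the index falls.
5. Never substitute a glutathione assay, since protein cysteines may be the main reductant. Laboratories disagree on glutathione's role, so test it by repeating step 3 in parental cells treated with buthionine sulfoximine.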